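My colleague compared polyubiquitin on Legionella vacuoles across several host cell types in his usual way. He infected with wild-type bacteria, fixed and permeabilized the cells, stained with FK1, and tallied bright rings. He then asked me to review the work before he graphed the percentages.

Starting intact was sensible: mouse bone marrow-derived macrophages and U937 cells generally give about 55–80% positives. However, stained cytosol can conceal rings, so tallies alone may mislead. He should add dotA controls in every host and keep intact scoring if wild type is clearly distinguishable. He must check this himself, because laboratories disagree about masking in U937 cells and it remains unconfirmed in Kc167. Only if bright cytosol obscures wild-type rings should he gently break all cell types, pellet the nuclei, and stain vacuoles from the supernatant.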